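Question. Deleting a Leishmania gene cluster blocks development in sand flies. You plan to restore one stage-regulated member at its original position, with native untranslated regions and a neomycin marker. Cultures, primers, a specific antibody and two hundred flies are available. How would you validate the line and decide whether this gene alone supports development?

Model answer. Validation here must vouch for a product needed later, in another environment. Convenient early markers exaggerate success whenever further steps can fail. Cold-stored lung slices can look equally alive by staining with or without iron chelators, although after several weeks the chelator-treated ones recover much less metabolism.

Likewise, normal protein regulation in culture and transcript in flies could make the gene seem restored but inadequate. Such add-backs can pass both tests yet lack detectable protein in flies, and nobody knows why.

I would therefore immunostain gut-derived wild type, deletion, single-gene and intact whole-locus add-back cells, staged by morphology. Failed rescue shows insufficiency only if the protein is properly expressed and the whole locus rescues. Absent protein leaves the question open, and if cells never reach the expressing stage, it could either explain the arrest or result from it.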